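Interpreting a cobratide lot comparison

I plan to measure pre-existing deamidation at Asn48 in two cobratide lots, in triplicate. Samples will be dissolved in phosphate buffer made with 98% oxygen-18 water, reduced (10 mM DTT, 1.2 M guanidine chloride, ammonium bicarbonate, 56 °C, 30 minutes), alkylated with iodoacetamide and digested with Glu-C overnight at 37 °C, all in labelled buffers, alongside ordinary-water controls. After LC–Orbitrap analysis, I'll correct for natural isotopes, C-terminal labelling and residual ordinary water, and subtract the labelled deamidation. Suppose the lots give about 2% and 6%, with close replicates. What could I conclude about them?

The main concern is deamidation during preparation. Asn48 is followed by glycine, so once the chain is unfolded, heating and overnight digestion could convert a substantial fraction, plausibly tens of percent. The labelling is designed for this. Earlier deamidation adds about 1 Da, whereas deamidation in oxygen-18 water adds about 3 Da. Because the label is present from dissolution onwards, no preparation step goes unmarked.

The subtraction is still imperfect, since natural isotopes and Glu-C-catalysed labelling of the C-terminus make the envelopes overlap. As a rough illustration, if 30% of the peptide deamidated during preparation, 2% ordinary water would make 0.6 percentage points look pre-existing. Incomplete C-terminal labelling could contribute another point or more. Both are included in the planned correction, so the remaining error should be around a point or less. That matters for the exact value of the lower lot. However, the same peptide processed in the same buffers should carry nearly the same error in both lots, and creating a four-point gap would require a large, reproducible, lot-specific failure. The ordinary-water controls offer a cross-check, since they should show higher totals with the lots in the same order.

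Pre-existing aspartate could also acquire label by cycling through the succinimide and so be wrongly subtracted. Near neutral pH this is much slower than asparagine deamidation, and it would trim both estimates by a small, similar proportion.

The reasonable conclusion is that the lots really differ in pre-existing Asn48 deamidation, at about 2% and 6%, and that sample preparation does not explain the difference. The gap of about four percentage points is firmer than the threefold ratio, which is sensitive to small errors in the lower value. The measurement does not establish whether manufacture or storage caused the difference, or whether potency is affected.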